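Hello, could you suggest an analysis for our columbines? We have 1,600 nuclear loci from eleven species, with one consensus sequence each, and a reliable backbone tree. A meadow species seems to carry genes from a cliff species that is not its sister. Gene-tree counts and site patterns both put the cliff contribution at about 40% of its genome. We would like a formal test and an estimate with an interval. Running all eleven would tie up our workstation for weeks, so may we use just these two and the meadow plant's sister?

Yes, that is a reasonable design. Dropping species is a worry when single sequences are used to test a contribution of a few percent, because such a verdict can turn on which species and other events are in the model. Your signal is about 40%, far outside that range, so I would do the ordinary three-species analysis in bpp.

1. Extract the meadow species, its sister and the cliff species from each alignment, and remove poorly aligned loci.
2. Fix the tree and add gene flow between the cliff and meadow lineages, allowing both directions. Set `thetamodel = linked-msci` so that population size stays constant across the event.
3. Give each introgression probability φ a uniform prior. Choose priors for population size and root age that suit the divergence in your sequences.
4. Time a short pilot. Then split the loci into random halves and run two independent chains on each, checking that they converge.
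5. Look at the introgression time. If it presses against a divergence time, try the event on the adjoining branch, and then try both placements together.
6. For each direction, calculate the Bayes factor B ≈ Prior(φ<ε)/Posterior(φ<ε). With ε=0.01, this is 0.01 divided by the fraction of samples in which φ falls below 0.01. Repeat with ε=0.001. B>100 supports the event, and B≤0.01 rejects it. If no samples fall below ε, report B as exceeding the threshold, provided the chains are long and well mixed.
7. Report φ, its 95% interval and B for both halves, and state which species you used.

Large events appear to hold up well across such choices, although the direct evidence is limited. Swapping in another third species is a cheap way to see that for yourself. If the fit confirms a large contribution, write it up without spending weeks on all eleven.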